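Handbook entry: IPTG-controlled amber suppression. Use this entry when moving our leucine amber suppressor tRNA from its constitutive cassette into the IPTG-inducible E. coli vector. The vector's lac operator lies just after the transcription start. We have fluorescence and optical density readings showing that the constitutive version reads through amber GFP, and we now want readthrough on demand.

The usual design joins tRNA to operator and trusts RNase P to trim it, but the transcribed operator can abolish suppression.

1. Keep the operator, because repression needs it.
2. Follow it with a hammerhead ribozyme, which removes upstream RNA by self-cleavage.
3. Attach the mature tRNA without a spacer, pairing the ribozyme's 5′ arm with its first bases, so cleavage falls immediately before nucleotide one.
4. Compare active, catalytically dead and absent ribozymes, with and without IPTG, because evidence for this fix is narrow. A native leader remains an untested substitute.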